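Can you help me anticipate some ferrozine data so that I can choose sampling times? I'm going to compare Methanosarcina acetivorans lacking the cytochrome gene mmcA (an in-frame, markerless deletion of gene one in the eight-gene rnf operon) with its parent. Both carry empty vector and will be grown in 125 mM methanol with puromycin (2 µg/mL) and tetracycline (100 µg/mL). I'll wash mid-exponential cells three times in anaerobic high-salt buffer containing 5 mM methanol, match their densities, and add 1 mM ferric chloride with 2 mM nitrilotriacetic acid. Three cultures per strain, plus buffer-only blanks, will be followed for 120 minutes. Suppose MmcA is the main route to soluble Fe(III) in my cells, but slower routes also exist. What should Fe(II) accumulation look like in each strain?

Your cells have ample electron donor, since 5 mM methanol can supply far more electrons than 1 mM Fe(III) accepts, even with much of it going to methane. NTA keeps the iron accessible, so at matched densities the early slopes should reflect each strain's reducing capacity.

Because mmcA comes first in the operon, you might wonder whether its deletion also lowers downstream rnf expression. That would need a substantial loss of transcription or translation. An in-frame, markerless deletion leaves the promoter in place and introduces neither a cassette nor a premature stop, so this is unlikely. Tetracycline carryover is also conceivable, as it interacts with iron, but it starts at only about 0.2 mM, and three washes should leave a negligible amount in both strains.

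Expect Fe(II) to rise quickly in the parent, approximately linearly at first, and to level off if it approaches the 1 mM limit. The mutant should accumulate Fe(II) more slowly but remain above the nearly flat blanks. It may narrow the gap once the parent runs short of Fe(III), so compare initial slopes, because the 120-minute values could understate the difference. Absolute rates depend on your cell density, so I would sample immediately after adding iron and at about 2, 5, 10, 15, 20, 30, 45, 60, 90 and 120 minutes, quenching each aliquot promptly in acid. That should capture both the parent's early phase and the mutant's slower rise.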